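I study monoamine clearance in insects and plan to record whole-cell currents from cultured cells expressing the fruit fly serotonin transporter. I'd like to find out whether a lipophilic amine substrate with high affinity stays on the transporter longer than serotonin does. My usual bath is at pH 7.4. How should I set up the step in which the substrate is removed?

Buffer washout cannot distinguish slow release from rebinding in any species. Move from barely saturating substrate directly into saturating blocker within 100 ms, and handle serotonin likewise. With the human transporter, some such amines give small currents and bell-shaped curves at pH 7.4. At pH 5.5 they saturate but still show a lag that blocker can wholly remove. Treat this as a possibility in the fly protein, especially as labs' results are mixed, and test both washes at both pH values. Use acid only if it helps and spares serotonin's response, and attribute any tail that blocker removes to rebinding.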